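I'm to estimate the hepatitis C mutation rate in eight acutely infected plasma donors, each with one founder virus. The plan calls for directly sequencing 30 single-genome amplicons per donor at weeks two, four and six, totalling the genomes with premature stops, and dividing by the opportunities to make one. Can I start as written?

This treats sightings as events while revisiting the same populations. Anything that survives and gets copied can be sighted repeatedly, though it happened once. The plan relies on stop-bearing genomes leaving no descendants, yet they can persist, probably by borrowing proteins from intact genomes in the same cell. One mutation could enter my total at all three visits and inflate the rate.

With only 90 genomes per donor, ordinary polymerase errors will hardly ever match by chance. So a repeated stop within a donor should count once, unless host editing keeps recreating it.

I'll amend the plan. First I'll screen for excess G-to-A changes at tryptophan codons in APOBEC3 contexts. Any editing targets get their own rate, with repeats merged only on evidence of common descent. For the rest, I'll pool each donor's visits and count each position and substitution once, giving N. Then μ = 3N/T, where T sums possible stop-creating substitutions over all genomes, identical ones included.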